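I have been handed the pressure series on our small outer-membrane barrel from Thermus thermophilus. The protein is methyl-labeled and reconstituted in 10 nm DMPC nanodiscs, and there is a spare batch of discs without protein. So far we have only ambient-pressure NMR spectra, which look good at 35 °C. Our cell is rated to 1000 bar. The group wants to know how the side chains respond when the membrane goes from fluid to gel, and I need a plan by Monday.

The first thing I need is the pressure at which these discs gel with the barrel in them. The DMPC phase diagram suggests about 600 bar at 35 °C, but even one small protein can add another 600–650 bar, as though the lipid melted 10 °C lower. There are only about four lipid shells in such a disc, and simulations indicate that the inner two stay disordered to fit the protein while the others gel late.

I will estimate the midpoint as P ≈ s(T − Tm) + ΔP, with slope s ≈ 60 bar/°C, protein-free melting temperature Tm ≈ 25 °C and offset ΔP ≈ 600–650 bar. At 35 °C that gives at least 1200 bar, beyond our cell. At 25 °C it gives about 600 bar, and the loaded discs should still start fluid. So I will work at 25 °C.

That offset rests on one protein, lipid and disc size, and mine could differ even in sign. I will record 1D proton spectra of both batches every 100 bar, waiting 15 minutes per step, and locate the sigmoidal inflection in acyl-chain intensity. If the loaded-disc signals stay strong without an inflection, I will cool the sample, and if they start weak, I will warm it. I won't trust the formula outside 25–35 °C.

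A smooth decline would not prove gelation. The inflection must move to higher pressure on warming and vanish in discs made with a low-melting unsaturated analog.

I will assign phases from the loaded-disc curve, describing the high-pressure state as gelled outer lipids around a probably fluid-like layer. I say "probably" because NMR averages over all the lipids, and the simulations lack a scaffold.

Only then will I interpret the methyls. Lipid-facing ones may broaden and interior ones may gain a second, slowly exchanging peak, so I will look for population transfer before blaming relaxation for lost intensity.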